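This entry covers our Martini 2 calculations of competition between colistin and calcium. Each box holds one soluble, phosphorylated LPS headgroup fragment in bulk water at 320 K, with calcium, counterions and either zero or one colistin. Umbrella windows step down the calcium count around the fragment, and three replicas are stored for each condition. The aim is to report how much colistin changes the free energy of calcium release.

1. Identify the system, because Martini 2 LPS membranes can freeze on losing calcium, sooner with colistin, which distorts comparisons. That involves a packed headgroup layer. One dissolved fragment has none, so proceed with the standard analysis.
2. Confirm that neighboring histograms overlap, since gaps leave their relative free energies poorly determined.
3. Compare time blocks and replicas to detect drift and estimate uncertainty.
4. Reweight the windows to remove the bias, and compare release free energies. A lower cost with colistin indicates easier displacement in this model.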